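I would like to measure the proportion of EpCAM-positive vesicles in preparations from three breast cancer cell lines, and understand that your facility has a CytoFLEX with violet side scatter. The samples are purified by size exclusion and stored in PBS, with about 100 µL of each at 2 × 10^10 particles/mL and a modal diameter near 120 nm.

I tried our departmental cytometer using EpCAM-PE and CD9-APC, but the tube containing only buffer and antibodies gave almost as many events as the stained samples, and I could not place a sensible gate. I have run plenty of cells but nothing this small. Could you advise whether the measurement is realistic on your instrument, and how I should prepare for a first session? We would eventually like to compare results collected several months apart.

Yes, it's realistic, although we'll miss the smallest and dimmest vesicles, so the result will be the EpCAM-positive proportion of those detected.

Your background is most likely antibody aggregates. Spin the antibodies at 17,000 g for 20 minutes, pipette from the top and titrate them. Comparing buffer with and without antibody will distinguish aggregates from instrument noise. If background persists, try size exclusion after staining.

Please bring 20 µL of each sample, both antibodies, matched isotypes, 0.1 µm filtered PBS and, ideally, EpCAM-negative vesicles. We'll run unstained, single-stained and detergent controls, plus serial dilutions from 1:100 to check that we're counting single vesicles.

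For comparisons across months, we'll need fixed settings and scatter and fluorescence calibration beads each session. Freeze single-use aliquots of a reference preparation at −80 °C too.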